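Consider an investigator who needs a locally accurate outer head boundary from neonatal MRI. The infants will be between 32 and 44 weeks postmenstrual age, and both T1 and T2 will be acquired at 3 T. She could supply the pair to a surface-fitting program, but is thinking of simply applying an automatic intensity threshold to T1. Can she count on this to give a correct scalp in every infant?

Paired images arise because neonatal protocols commonly collect T2 for brain tissue segmentation alongside T1. T2 is right for that purpose, and it is tempting to use it for the scalp too. Doing so can, however, more than double a fitter's 95th-percentile error against T1 tracings while the mean rises by well under a millimetre. Whether this reflects poorer scalp contrast on T2 or a reference that favours T1 is unknown.

The answer to her question is no, although thresholding is the best first choice. Its worst error can be about a third of that from T1-only fitting, with a marginally higher mean, but remains larger than the disagreement between human tracers. Its advantage is known against FSL Betsurf on screened images from one protocol, and needs checking with other tools or acquisitions.

Begin by rejecting scans with an incomplete scalp or one deformed by motion or haematoma. Divide the T1 histogram at each possible threshold and evaluate

w0 × w1 × (m0 − m1)²,

where w0 and w1 are the voxel fractions in the darker and brighter classes and m0 and m1 are their mean intensities. Apply the maximising threshold and fill the boundary in three orthogonal planes. For a head model, subtract the mask of brain and cerebrospinal fluid. This yields a single skull and scalp layer lacking fontanels, a particular limitation for EEG.

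Next, overlay a fit made from T1 alone. This inexpensive comparison helps reveal places where intensity variation or an adjacent bright object may have misled the threshold.

Before admitting T2, verify alignment and try all three methods on three or four scans covering the age range. Trace a few slices on each contrast wherever the surfaces separate by more than 1 mm. If the winner changes with the contrast traced, investigate reference bias or misalignment first. Retain T2 only when it improves agreement with both tracings, and otherwise use the inspected, thresholded T1.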